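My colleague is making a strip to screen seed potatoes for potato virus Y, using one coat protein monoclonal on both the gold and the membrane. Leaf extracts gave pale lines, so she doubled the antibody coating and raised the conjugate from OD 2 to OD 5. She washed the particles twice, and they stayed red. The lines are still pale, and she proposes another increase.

Another increase could make things worse. Despite washing and the virus's repeated epitopes, detector may fill the binding sites before capture can occur. Experience is mixed, with some assays peaking around OD 0.5 and others at 4–6, so she should check lower doses as well as higher ones.

She should coat at 0.5, 1, 1.5 and 2 times the least antibody that prevents salt aggregation, then test every batch across OD 0.5–8 at one volume. Using duplicate weakly infected and healthy extracts, she should keep the stable combination with the strongest line and clean negatives.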